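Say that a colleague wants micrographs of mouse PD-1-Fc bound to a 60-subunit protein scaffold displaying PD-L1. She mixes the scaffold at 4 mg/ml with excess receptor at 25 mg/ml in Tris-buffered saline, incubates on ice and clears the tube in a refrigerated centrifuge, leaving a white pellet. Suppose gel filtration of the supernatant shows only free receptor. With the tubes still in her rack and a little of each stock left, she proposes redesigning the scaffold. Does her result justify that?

It does not yet, because she has examined only the part of the sample that stayed soluble in the cold. A concentrated mixture of a multivalent ligand and an Fc-fusion receptor can precipitate on ice and dissolve again on warming. Nobody can assume that for this pair, but it is cheap to test, and her missing complex may be in the pellet.

She should keep both fractions. The first thing to try is resuspending the pellet in her Tris buffer at room temperature. She should then remove any remaining solid with a room-temperature spin and run whatever has dissolved on the column, also at room temperature. Any peak ahead of free PD-1-Fc should be collected and kept off ice.

An early peak could contain either individual complexes or aggregates. To tell which, she can dilute it to about 20 µg/ml, put 2.5 µl on a grid and stain with 2% (w/v) uranyl formate, making a grid of scaffold alone for comparison. She wants separate, intact particles that are visibly coated and wider than the bare scaffold.

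Before making another batch, she should use the leftover stocks for three small tubes at the working concentrations: scaffold, receptor and the mixture. All three go on ice for an hour and are then warmed to room temperature with no buffer added.

If one protein precipitates alone, its buffer or concentration needs attention first. If nothing precipitates, she can load a fresh mixture in the ordinary way. If the mixture precipitates and warming clears it, she should spin the next batch cold, save the supernatant and purify from the pellet redissolved at room temperature. If the cloudiness survives warming, she can try a more dilute mixture, more receptor or monovalent PD-1.

The redesign should wait while she warms the pellet she already has and finds out what it contains.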